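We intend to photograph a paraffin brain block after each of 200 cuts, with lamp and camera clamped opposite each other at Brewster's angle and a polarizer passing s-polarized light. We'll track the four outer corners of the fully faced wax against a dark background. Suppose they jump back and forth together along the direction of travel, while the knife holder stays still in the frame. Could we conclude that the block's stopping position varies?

Yes. Your setup favors a surface reflection, which can be a poor guide to the material beneath the finish. At exactly this angle, brain anatomy looks faint and knife marks dominate, probably because reflection from the wax overwhelms the tissue's light. People who need gray/white contrast therefore move the lamp a few degrees off.

Your anatomy may well be faint too, but you are locating wax corners, and poor contrast inside the face cannot shift all four together. The stationary holder also rules out camera movement. Keep the exact alignment, and report the corner displacements as variation in where the block stops.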